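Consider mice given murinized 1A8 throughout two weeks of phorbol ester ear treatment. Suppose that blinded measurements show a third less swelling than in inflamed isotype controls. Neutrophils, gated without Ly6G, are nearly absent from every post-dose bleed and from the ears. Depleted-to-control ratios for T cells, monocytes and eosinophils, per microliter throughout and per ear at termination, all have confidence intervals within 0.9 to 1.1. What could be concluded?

The inference rests on one population being the only thing that changed. Depletion in a living animal can violate this by enlarging a second population with similar activities. Murinized 1A8 can do so, through an unknown mechanism, by raising monocytes in blood and skin. A difference in swelling might then belong to either cell type.

That alternative depends on monocytes actually increasing. Here their numbers match the controls in both compartments. The figures are absolute counts, so neutrophil removal has not distorted a denominator, and the intervals are tight enough to exclude a material rise or fall.

The ordinary reading therefore stands: the result supports a neutrophil contribution to ear swelling in this model. Report the reduction alongside the cell counts. No second depletion regimen is needed.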